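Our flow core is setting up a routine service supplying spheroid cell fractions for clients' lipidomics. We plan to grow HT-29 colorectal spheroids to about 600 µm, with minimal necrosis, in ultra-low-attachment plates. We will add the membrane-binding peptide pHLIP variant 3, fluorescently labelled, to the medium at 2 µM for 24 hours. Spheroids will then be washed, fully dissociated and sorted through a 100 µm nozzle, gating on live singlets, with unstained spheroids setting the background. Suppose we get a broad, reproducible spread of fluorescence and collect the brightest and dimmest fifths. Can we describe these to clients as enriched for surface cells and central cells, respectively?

The proposed labels assume that fluorescence falls with depth because the probe enters from outside. That requires a penetration gradient to persist for 24 hours and to outweigh any differences in how cells take up the probe.

A labelled pHLIP is only about 4 kDa. Taking a plausible tissue diffusion coefficient of 10 to 50 µm² per second, the radius squared divided by that coefficient gives roughly half an hour to two and a half hours for a 300 µm radius. Membrane binding will slow entry, but even a tenfold delay would allow substantial access to the centre within a day, with the medium providing a large reservoir. A steep gradient from limited penetration therefore cannot be assumed.

Uptake, meanwhile, is not uniform. pHLIP binds membranes loosely at neutral pH and inserts across them when acidity protonates its acidic residues. Oxygen penetrates only about 100 to 200 µm into respiring tissue, and a 600 µm spheroid accumulates acid internally even with little necrosis. A fall of several tenths of a pH unit can increase insertion severalfold. Central cells may thus label most strongly, while surface cells in buffered medium retain less.

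Washing and dissociation at neutral pH could release some inserted peptide, but internalized label would remain, and there is no reason for those losses to restore an outside-in order. Live-singlet gating removes dead cells and aggregates, and unstained spheroids define autofluorescence, but neither establishes position. An acidity gradient would also give a broad, reproducible spread.

The fractions should not be described as proposed, because there is a serious risk that the labels are reversed, with the brightest fifth enriched for acidic interior cells. The service should instead sort on a brief Hoechst 33342 pulse, after confirming in cryosections that staining is confined to the outer layers.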